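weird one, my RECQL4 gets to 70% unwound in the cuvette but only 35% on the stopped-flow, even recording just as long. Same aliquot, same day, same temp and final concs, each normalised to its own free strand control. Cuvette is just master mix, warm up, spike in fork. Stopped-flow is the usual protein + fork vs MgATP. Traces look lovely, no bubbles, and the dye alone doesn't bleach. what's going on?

My best bet is order of addition, which can shift a plateau twofold. In the cuvette, RECQL4 sits with MgATP before it sees DNA, whereas in the stopped-flow it sits on the fork without nucleotide, at twice the final concentration. Meeting ATP first may put it in a more active state or stabilise it. It also has several DNA-binding regions, including a sticky N-terminus, so waiting on the fork could leave it in unproductive complexes or clumps.

The quickest test is to compare both orders in the cuvette. Preincubate protein and fork at 2x for your usual syringe time, then add an equal volume of MgATP. Alongside it, do the same with protein plus MgATP, starting with fork, and with protein alone, starting with fork plus MgATP.

- If only the protein plus fork sample drops to 35%, prebinding is the problem. Load protein plus MgATP against fork, matching your cuvette warm-up time. Include a regenerating system, such as 2 mM PEP and 20 U/mL pyruvate kinase, for a long series.

- If only the protein plus MgATP sample reaches 70%, ATP is probably activating the protein or protecting it while warm. The same syringe swap should help. Amplitudes that shrink from first shot to last point to instability, in which case keep the stock on ice and load small batches.

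- If all three reach 70%, suspect protein loss on the syringes and tubing, or dilution by leftover wash buffer. Push some protein through, collect it and assay it in the cuvette. If activity has fallen, precoat with BSA, include 0.1 mg/mL BSA or 0.01% Tween-20 in both setups, and discard a few more priming shots.

If you use a trap strand, keep it out of the protein syringe, where it competes for enzyme. Also run fork against buffer on the stopped-flow for a true zero, because bound protein can shift the starting fluorescence and your free strand control only fixes the top of the scale.

Should you need a prebound start for single-turnover work, keep the preincubation short, ideally by double mixing, and put magnesium in both syringes. Otherwise use the swapped arrangement, remembering that its rate includes DNA binding, and report the mixing order with each amplitude.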